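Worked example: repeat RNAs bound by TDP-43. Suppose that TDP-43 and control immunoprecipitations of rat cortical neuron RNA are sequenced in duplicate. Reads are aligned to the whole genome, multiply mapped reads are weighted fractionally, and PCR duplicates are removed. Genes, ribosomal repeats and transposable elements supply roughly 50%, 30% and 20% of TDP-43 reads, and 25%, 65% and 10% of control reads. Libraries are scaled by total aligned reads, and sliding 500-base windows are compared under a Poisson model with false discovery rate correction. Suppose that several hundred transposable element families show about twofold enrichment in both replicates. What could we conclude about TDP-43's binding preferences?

Sequencing measures each RNA's share of a library, so when one abundant class takes up less room, everything else takes up more. Here ribosomal repeats account for 65% of the control but only 30% of the TDP-43 library. We should ask whether that difference is large enough to produce the apparent enrichment.

Non-ribosomal reads make up 70% of the TDP-43 library and 35% of the control. Scaling by total reads therefore gives a typical non-ribosomal window a twofold enrichment, even if TDP-43 has no preference among those RNAs. That is exactly the size of the effect observed.

Genes provide a check. They rise from 25% to 50%, just as transposable elements rise from 10% to 20%. With ribosomal reads excluded, transposable elements make up 20/70 of the TDP-43 library and 10/35 of the control, or about 29% in each. Their enrichment becomes 1.0.

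The statistical safeguards do not remove this effect. Both replicates share the same difference in composition, so they will agree. With enough reads, the Poisson test will confidently detect the twofold shift, and false discovery rate correction cannot repair a wrongly chosen baseline. Fractional weighting and duplicate removal address other problems.

The analysis should be repeated with ribosomal reads excluded and libraries scaled by a robust method, such as the median ratio across expressed regions, using a count model that allows for variation between replicates. Any families that still stand out would be candidates for preferential binding, but those now near twofold should fall to about one.

We can conclude that the TDP-43 immunoprecipitate contains proportionally less ribosomal RNA than the control. TDP-43 may well bind some transposable element transcripts, but these data show no preference for them over gene transcripts.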